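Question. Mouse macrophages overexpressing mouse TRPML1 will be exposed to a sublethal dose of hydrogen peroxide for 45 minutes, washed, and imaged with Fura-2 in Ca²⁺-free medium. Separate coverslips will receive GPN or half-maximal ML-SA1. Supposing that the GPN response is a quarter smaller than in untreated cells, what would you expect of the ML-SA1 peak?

Model answer. Carry-over from one stimulus to the next is excluded because each coverslip receives only one.

The prediction requires going from the size of a pool to the speed of its discharge, when the pretreatment may affect both. Persistently loosening an exit lowers the pool, yet may speed discharge enough to overcome that loss.

Peroxide is an oxidant, and oxidants promote TRPML1 opening. Predicting a matching fall of a quarter would probably underestimate the peak and miss the channel's activation.

The peak may even rise. After CCCP-induced oxidative stress, TRPML1-overexpressing cells give less with GPN and more with ML-SA1, probably because sensitization outweighs leak. Abundant channels thus do not guarantee that the store sets the response. For peroxide in macrophages this remains a suspicion, to be checked by dividing each baseline-subtracted peak by its untreated counterpart. Opposite changes would suggest tonic activity, while two falls would not exclude it. Whole-endolysosome patch clamp, which fixes luminal composition, should show increased basal current if the channel is activated.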